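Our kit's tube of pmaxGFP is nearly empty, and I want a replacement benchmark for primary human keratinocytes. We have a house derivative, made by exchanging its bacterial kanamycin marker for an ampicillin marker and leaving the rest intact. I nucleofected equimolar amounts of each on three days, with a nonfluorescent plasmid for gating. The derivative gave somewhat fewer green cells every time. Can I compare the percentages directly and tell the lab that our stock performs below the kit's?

Only the bacterial marker was exchanged, so both plasmids express the same GFP from the same translation start context and position. That makes your direct comparison appropriate. Recloning becomes necessary when reporters differ, as when a TurboGFP vector faces pmaxGFP and loses positives simply because its signal is dimmer. Your pair has no such difference.

Divide the house stock's percent positive by the kit stock's value within each day, then repeat the calculation for fluorescence intensity. Show all three pairs along with the average ratios. Pairing matters because passage history and cell density can move the results from one session to the next.

You can then tell the lab that this stock scored lower under your conditions, while noting that three runs give only a rough estimate of a small gap. Since the DNA came from different preparations, make the usual checks of concentration, supercoiling and endotoxin before blaming the marker. If people only need to confirm that a nucleofection worked, a stock that reliably gives clear green cells will serve.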